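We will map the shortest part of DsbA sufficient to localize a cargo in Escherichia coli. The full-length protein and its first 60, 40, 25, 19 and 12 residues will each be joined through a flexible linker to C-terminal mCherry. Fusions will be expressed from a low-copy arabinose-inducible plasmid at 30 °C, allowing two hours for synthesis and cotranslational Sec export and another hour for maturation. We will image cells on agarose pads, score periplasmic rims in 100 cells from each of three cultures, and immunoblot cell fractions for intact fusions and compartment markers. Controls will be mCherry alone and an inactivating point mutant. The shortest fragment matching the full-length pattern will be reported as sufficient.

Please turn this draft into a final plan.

The truncations are well placed. The first 19 residues make up DsbA's signal peptide, so I would expect that fragment and the longer ones to export, while 12 residues should fail. mCherry can mature in the periplasm, and low-copy expression at 30 °C makes Sec overload unlikely. Incomplete maturation should mostly cost brightness.

My main concern is what else these transcripts can produce. Common mCherry coding sequences contain a ribosome-binding-like stretch ahead of methionine 10, which can start a shorter, still fluorescent protein. With mCherry at the C terminus, that product would carry no DsbA sequence and would stay in the cytoplasm. Its share could differ between constructs, obscuring rims and making a sufficient fragment look inferior to the full-length protein. How serious this is depends on your codons.

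The blot may not settle the matter, because export removes the signal peptide. The correctly processed 19-residue fusion is just linker and mCherry, close in size to both the internal product and a proteolytic fragment. Its smaller size should therefore not count against it. Linker cleavage after export is less troubling, since the cargo has already arrived, and your compartment markers should expose leakage during fractionation.

The point mutant also needs defining. An active-site substitution would inactivate DsbA while leaving export intact, so it would provide no negative control for localization.

For the final plan, build all six fusions and the cargo-only control with mCherry methionine 10 changed to leucine, and make the point mutant a leucine-to-arginine substitution in the signal peptide's hydrophobic core. Keep the induction, maturation, imaging of 100 cells from each of three cultures, and fraction blots as drafted. Report the shortest fragment that matches the full-length rims and delivers processed cargo to the periplasm as the shortest sufficient fragment tested.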